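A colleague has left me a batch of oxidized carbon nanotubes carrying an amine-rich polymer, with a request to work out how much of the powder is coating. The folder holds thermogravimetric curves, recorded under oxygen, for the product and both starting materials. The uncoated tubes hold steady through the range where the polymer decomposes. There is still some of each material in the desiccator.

Most people would subtract the bare tubes' loss and call the rest polymer. I won't, because coated tubes seem to burn alongside the polymer, which can double or triple the estimate. Separate controls cannot reveal this.

Instead, I will get CHN elemental analysis on the washed product and both starting materials, all dry. Using nitrogen mass percentages, polymer wt% = 100 × (N_product − N_tubes)/(N_polymer − N_tubes).

The evidence for early burning is indirect, so I will check whether the thermal loss greatly exceeds this loading plus the bare tubes' contribution.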